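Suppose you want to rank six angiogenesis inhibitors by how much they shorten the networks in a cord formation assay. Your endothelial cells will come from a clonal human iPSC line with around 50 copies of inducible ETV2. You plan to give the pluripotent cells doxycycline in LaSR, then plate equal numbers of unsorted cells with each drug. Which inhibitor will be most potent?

**What could distort the ranking?** LaSR can leave most cells non-endothelial, so network length would reflect a mixed population.

**What gives cleaner cultures?** Induce a nearly confluent monolayer for three days in plain DMEM/F12 with 1 µg/mL doxycycline. Omit insulin, which lowers purity. Accept falling numbers, then expand in hECSR endothelial medium.

**Should you switch immediately?** Outcomes vary by laboratory, so first compare both media in your clone, measuring day 3 CD31+CD144+ percentage and yield per input cell. Switch if purity rises and enough cells remain for all six drugs.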